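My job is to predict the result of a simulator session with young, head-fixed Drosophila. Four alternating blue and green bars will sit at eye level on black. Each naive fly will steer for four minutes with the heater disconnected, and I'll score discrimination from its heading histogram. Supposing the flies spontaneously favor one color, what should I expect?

The cues will stay at one height on the eye, and a position that serves one visual task can fail another. I recall that eye-level bars on black can give near-zero memory after heat conditioning, while bars at +20° do well. Nobody has explained that.

But for it to hurt me, there must be a trained preference to lose. These flies get no training, and spontaneous discrimination varies little with elevation.

So I expect headings to cluster around the two bars of the favored color, giving peaks 180° apart. I'll leave the bars at eye level, Fourier-transform each histogram, and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that period. A clear preference should put the value above one.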